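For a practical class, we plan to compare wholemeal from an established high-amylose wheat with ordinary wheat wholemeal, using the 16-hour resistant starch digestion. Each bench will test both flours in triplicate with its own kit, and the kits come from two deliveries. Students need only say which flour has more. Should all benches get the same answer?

Best answer: Two deliveries may mean two manufacturing batches, and proteins bring along properties that their names don't disclose. Albumin, for instance, grows slightly brighter gold nanoclusters when it retains its fatty acids. In your assay, the pancreatic α-amylase lot can double a wholemeal value while sparing kit controls and purified starch, and unequal shifts between flours can change their ratio.

To reverse a ranking, however, that effect needs flours that are fairly close. High-amylose wheat typically exceeds normal wheat about fourfold or more, even with lots that disagree, and you are asking only which is higher. The numbers may vary between benches, but expect all to pick the high-amylose flour. Hand out the kits as planned.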